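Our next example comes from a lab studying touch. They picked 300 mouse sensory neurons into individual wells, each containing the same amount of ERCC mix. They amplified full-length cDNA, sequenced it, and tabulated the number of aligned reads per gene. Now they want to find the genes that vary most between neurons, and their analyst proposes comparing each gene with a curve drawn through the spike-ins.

You may remember that with droplet UMIs, spike-ins can overstate noise, so we exclude them and calculate a Poisson baseline, although labs disagree on how widely that holds. But these are amplified reads from wells. One molecule can yield many reads, so technical variance really does exceed Poisson variance. The analyst should go ahead. Normalise for depth, fit variance = aμ + φμ² to the spike-ins, where μ is the mean, and test for genes above that curve. Then check that the spike-ins follow it and span your candidates' expression range.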